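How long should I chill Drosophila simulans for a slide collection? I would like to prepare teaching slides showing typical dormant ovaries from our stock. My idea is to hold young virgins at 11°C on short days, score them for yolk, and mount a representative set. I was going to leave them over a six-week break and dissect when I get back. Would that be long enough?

Longer needn't mean more dormant. In D. melanogaster Canton S, yolk is present in about half at 1–2 weeks, under a tenth at three, half at 6–9 and about 70% at twelve, despite constant cold. Yet w1118 never dips, and its dilp5 and dilp2-3 mutants stay more arrested. I wouldn't assume your species follows any of these patterns.

Blind-score four vials of ten at each of weeks 1, 2, 3, 6, 9 and 12, counting stage 8 onward as yolky. Make slides where incidence dips or stays low. If it only climbs, try another stock.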